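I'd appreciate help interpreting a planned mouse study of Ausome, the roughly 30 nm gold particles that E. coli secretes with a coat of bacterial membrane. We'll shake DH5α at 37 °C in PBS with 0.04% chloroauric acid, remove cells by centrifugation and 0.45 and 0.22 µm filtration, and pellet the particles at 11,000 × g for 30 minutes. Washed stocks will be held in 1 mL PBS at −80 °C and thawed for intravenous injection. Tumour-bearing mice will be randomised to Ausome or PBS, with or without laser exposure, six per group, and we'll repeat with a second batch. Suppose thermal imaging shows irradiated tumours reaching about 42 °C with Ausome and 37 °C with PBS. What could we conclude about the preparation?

The irradiated PBS group accounts for ordinary tissue absorption, but Ausome also brings bacterial membrane, which could alter body temperature or tumour blood flow. That would have to produce five extra degrees to explain your result. Mouse fever is much smaller, and your Ausome group without laser would reveal it.

Freezing in PBS could also aggregate the gold and increase its red absorption, and a second batch stored identically would share that change. Bare gold is very vulnerable to this, but a protein and lipid coat keeps the cores apart, making wholesale aggregation much less likely. Moreover, every treated mouse receives thawed material, so modest clustering would not undermine the comparison with PBS. Comparing spectra and particle sizes before and after thawing would let you extend the result to fresh particles.

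Provided the unirradiated groups stay near baseline, you could conclude that your preparation, as stored and injected, produces laser-dependent tumour heating of about 5 °C above the control, reaching mild hyperthermia at that dose and laser setting. Agreement with the second batch would support reproducible preparation. Any antitumour benefit would need its own measurements.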